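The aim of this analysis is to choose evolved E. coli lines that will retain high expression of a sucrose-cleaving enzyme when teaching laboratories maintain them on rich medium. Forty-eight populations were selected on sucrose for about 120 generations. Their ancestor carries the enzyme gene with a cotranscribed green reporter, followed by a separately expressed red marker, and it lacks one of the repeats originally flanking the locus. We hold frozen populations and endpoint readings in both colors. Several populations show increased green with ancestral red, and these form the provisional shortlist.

Stability depends on mechanism, so we will measure the enzyme gene's dosage before accepting any line. Unchanged red does not establish single copy. Duplications form without flanking repeats, can outcompete promoter substitutions, and can omit the unselected marker however near it lies. They could account for much of our shortlist. Since they expand or collapse at roughly 10^-3 to 10^-1 per generation, such lines could lose expression on rich medium.

1. We will streak each candidate population and pick both a bright and an ancestral-looking colony, minimizing unselected growth to preserve amplifications.
2. We will run qPCR within the enzyme gene and at a distant single-copy locus, after checking that both efficiencies are near 100%. ΔCt is target Ct minus reference Ct, ΔΔCt is clone ΔCt minus ancestral ΔCt, and copy number is 2^(−ΔΔCt). Ancestral replicates will define the single-copy range.
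3. We will sequence the promoter in those same clones.
4. We will measure green fluorescence after brief nonselective growth, because growth differences on sucrose distort it. The background-corrected fold increase will be divided by copy number. Extra copies with a ratio near one indicate amplification alone, while a clearly higher ratio suggests an additional mutation.
5. Single-copy clones with ancestral promoters will remain unassigned until we have searched further upstream and for trans-acting changes.
6. We will confirm promoter mutations by rebuilding them in the ancestor, and establish amplification boundaries by sequencing junctions.

Single-copy clones with confirmed promoter mutations will be chosen, then checked for retained expression after passage on rich medium.

If none qualifies, we will measure growth against inducible expression in sucrose medium before selecting again. Early saturation would mean that amplification alone can suffice and hold back promoter mutations, whereas higher demand permits both together. The balance also depends on the starting promoter, and evidence across loci is thin, so we will use the proportions measured in our own clones for planning.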